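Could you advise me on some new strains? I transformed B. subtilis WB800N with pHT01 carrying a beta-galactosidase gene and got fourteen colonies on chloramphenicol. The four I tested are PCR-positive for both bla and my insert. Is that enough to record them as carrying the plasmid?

No, you still need to demonstrate free plasmid. WB800N has chromosomal pBR322-derived sequence containing bla, ColE1, part of tetA, and cat disrupted by neo. It is therefore already bla-positive, and pHT01 can integrate there, giving resistance and an insert band without free plasmid.

Ideally, retransform into KO7, which has no such sequence. Otherwise, miniprep your four clones and untransformed cells after lysozyme treatment (1 mg/mL, 37 °C, 30 minutes). Run the DNA uncut and digested against your original construct. Keep clones showing free plasmid and every expected fragment, both absent from the host.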